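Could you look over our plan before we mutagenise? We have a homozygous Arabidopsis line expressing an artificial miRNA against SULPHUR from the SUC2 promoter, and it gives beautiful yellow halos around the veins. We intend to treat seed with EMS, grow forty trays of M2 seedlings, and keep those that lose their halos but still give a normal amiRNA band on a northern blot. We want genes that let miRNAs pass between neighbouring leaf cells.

Change the promoter first. SUC2 halos partly reflect phloem delivery through primary plasmodesmata, so real movement mutants can keep them.

Express the amiRNA from the epidermal ATML1 promoter, which makes bleaching depend on crossing secondary plasmodesmata into the mesophyll. Mutagenise a clearly bleached, fertile line and pick M2 seedlings with partly regreened blades, ideally with SULPHUR still silenced in the epidermis.

Keep plants with weaker bands too, since movement mutants can contain less amiRNA. Divide their mesophyll amiRNA level by their epidermal level. A ratio below the parent's suggests impaired movement.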